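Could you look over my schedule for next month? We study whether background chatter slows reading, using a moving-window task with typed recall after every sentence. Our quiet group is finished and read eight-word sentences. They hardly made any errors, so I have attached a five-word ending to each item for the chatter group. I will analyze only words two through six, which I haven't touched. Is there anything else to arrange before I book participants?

Arrange a new quiet group. Give everyone the thirteen-word items, randomize them to quiet or chatter, and keep questions, fillers and trial counts identical. Compare log reading times between those groups only.

Leaving words two through six untouched does not protect them. Extending a sentence can make people get through its earlier words in about 25% less time, despite having more to remember. Against your old baseline, that could hide a real slowdown or make chatter look helpful. That figure is provisional, so don't use it to correct the old data.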